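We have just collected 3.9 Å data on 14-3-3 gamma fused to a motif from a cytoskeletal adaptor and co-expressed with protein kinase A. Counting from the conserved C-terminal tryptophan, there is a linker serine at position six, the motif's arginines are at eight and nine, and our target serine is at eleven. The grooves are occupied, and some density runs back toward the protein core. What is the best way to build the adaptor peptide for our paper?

Identify the bound serine before copying a known complex. The kinase can apparently phosphorylate serine six, which could bind backwards with its phosphate in the usual pocket. In peptide-free maps, trace and count residues from each nearby tryptophan, including those of symmetry mates. Six residues reach about 21 Å at most, so a longer span excludes that serine, while a continuous path too short for eleven favors it. Refine feasible candidates identically in both directions, and report ties as ambiguous. Evidence for reversal is limited, so check whether a linker without serine or threonine changes the density.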